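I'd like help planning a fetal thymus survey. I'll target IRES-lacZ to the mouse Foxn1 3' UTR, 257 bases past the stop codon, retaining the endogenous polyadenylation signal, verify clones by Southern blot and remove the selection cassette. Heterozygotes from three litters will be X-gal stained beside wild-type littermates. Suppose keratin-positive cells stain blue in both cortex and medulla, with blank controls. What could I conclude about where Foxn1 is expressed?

This allele makes Foxn1 and β-galactosidase from one transcript under the endogenous regulatory sequences. The coding region and polyadenylation signal are retained, and removing the selection cassette eliminates a competing promoter. Blank wild-type littermates argue against endogenous galactosidase activity, while keratin identifies the blue cells as epithelial.

The insertion could still disturb a regulatory element in the 3' UTR, and IRES-driven translation can be inefficient. These effects would chiefly alter signal strength or hide weakly expressing cells. To overturn a positive result, they would have to switch on a normally silent locus throughout an epithelial compartment, which is unlikely with this design.

β-Galactosidase can also outlast its transcript, so some blue cells might recently have stopped expressing Foxn1. However, the enzyme decays and is diluted by division in the rapidly growing fetal thymus. Persistence could blur the timing by roughly a day or two, but it is a poor explanation for clear staining across an established cortex or medulla.

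The supported conclusion is that Foxn1 is expressed in both cortical and medullary thymic epithelial cells at the fetal stages examined, with staining reflecting current or recent transcription. This does not establish that every epithelial cell expresses it, or that the two compartments contain equal amounts of Foxn1 protein.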